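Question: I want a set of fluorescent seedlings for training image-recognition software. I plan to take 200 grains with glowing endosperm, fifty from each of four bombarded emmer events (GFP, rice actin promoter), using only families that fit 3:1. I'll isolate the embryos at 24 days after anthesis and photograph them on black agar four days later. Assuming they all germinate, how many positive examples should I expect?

Best answer: Notice that your label comes from one tissue and your photograph from another. A transgene present in both can show in just one, so the label may not transfer. If you tag each seedling from its endosperm, you risk teaching the software that some dark seedlings are positive.

For rough planning, expect 180. That is an empirical figure for this kind of emmer, where bright endosperm with a dark embryo is commoner than the reverse, although the promoter is constitutive. Nobody has established why; silencing and extra gene copies in endosperm are both suggested.

Your actual total could be well away from 180, because losses cluster by event. You might get nearly 200, or lose much of one family. Some events give no glowing seedlings whatever, and restricting yourself to 3:1 families doesn't ensure that the tissues agree.

To get a proper forecast, germinate an early batch from each event, including some dark grains, and note endosperm and seedling for every grain. Multiply fifty by the proportion of that event's glowing endosperms that gave glowing seedlings, then add the four estimates. Make up any shortage from the events that agree well, and label each photograph by inspecting the seedling in it.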